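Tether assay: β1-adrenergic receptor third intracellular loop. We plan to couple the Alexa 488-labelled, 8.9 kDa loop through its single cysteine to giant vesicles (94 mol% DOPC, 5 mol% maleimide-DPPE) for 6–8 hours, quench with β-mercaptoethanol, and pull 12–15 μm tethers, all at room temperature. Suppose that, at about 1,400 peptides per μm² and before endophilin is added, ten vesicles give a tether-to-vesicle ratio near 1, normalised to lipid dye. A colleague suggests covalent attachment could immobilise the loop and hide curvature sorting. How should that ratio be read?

Your colleague's concern depends on whether the anchor can move. A single cysteine ties each loop to one lipid, and that lipid sits in a free-standing bilayer that is overwhelmingly DOPC and fluid at room temperature. DPPE's saturated chains are unlikely to form a separate solid phase at 5 mol% with a modified headgroup, and one cysteine cannot crosslink anchors into a network. The conjugate should diffuse much like a lipid, at roughly 1–5 μm²/s.

Crowding shouldn't stop it either. At 1,400 peptides per μm², each has about 700 nm², with neighbours roughly 27 nm apart. A disordered 8.9 kDa chain is roughly 5–6 nm across, so it covers only a few percent of the surface. Immobilisation would need extensive aggregation, which would probably show as patchy fluorescence. A peptide truly fixed on the vesicle would also tend to leave the tether dim, whereas yours enters in proportion to the lipid.

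Timing deserves a thought, because a newly pulled tether initially carries the vesicle's composition. Diffusive exchange along 12–15 μm should take roughly tens of seconds to a couple of minutes, with sorting appearing sooner near the base. A short hold before imaging covers that. To hide sorting over several minutes, diffusion would have to be about tenfold slower or worse, and nothing here suggests it is. Recovery after bleaching the tether would demonstrate mobility directly if your colleague wants to see it.

I would read the ratio near 1 at face value: the anchored loop alone shows no detectable curvature preference at this density and over the tether radii you tested. Covalent attachment is very unlikely to be concealing one. This gives you a sound baseline, so loop enrichment after adding endophilin can reasonably be attributed to endophilin.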